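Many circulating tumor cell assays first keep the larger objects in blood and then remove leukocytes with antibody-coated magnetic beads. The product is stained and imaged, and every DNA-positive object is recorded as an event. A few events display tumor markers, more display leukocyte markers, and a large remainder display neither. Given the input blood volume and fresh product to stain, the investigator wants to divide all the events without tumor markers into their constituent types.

For any kind of object, let n be the number entering or formed during processing, s the probability of passing size selection, and d the probability of magnetic removal. The expected yield is

y = n × s × (1 − d).

Leukocytes have an enormous n, but d is close to one. Erythroblasts largely escape the beads, but n is usually small. Nothing in the expression requires an intact cell. A bare nucleus can have substantial s, while its lack of surface antigens puts d near zero. Bare nuclei can thus become the largest term, around half the background and well above erythroblasts.

The property that spares them from depletion also hides them from lineage antibodies, however many are added. Identifying them requires a label for something they retain, such as the mannose-containing glycans of the nuclear envelope. The procedure follows from this.

1. Combine fluorescent concanavalin A, which binds those glycans, with DRAQ5, tumor markers, CD45/CD16, glycophorin A and CD41. Record brightfield too.
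2. Titrate the lectin to distinguish isolated nuclei from whole cells, whose surfaces also carry glycans. Permeabilization exposes more, so try staining ahead of any fixation and confirm that the contrast persists.
3. Define B as all DNA-positive events without tumor markers.
4. Within B, count events showing just one class stain: lectin for bare nuclei (N), CD45/CD16 for leukocytes (L), glycophorin A for erythroblasts (E), or continuous CD41 with appropriate morphology for megakaryocytes (M). Spotty CD41 reflects platelets and is ignored. Leave the rest unassigned.
5. Express each count per milliliter of starting blood and as a share of B.
6. Confirm that N events lack cytoplasm, and repeat everything on healthy blood.

Coverage, (N + L + E + M)/B, can exceed 0.9. A much smaller value calls first for checking stains and thresholds.

The expected shares are thinly supported, and n, s and d vary with patient, lysis, size cutoff and depletion strength. The counts do not reveal the origin of the nuclei, and the unassigned remainder may contain tumor cells.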